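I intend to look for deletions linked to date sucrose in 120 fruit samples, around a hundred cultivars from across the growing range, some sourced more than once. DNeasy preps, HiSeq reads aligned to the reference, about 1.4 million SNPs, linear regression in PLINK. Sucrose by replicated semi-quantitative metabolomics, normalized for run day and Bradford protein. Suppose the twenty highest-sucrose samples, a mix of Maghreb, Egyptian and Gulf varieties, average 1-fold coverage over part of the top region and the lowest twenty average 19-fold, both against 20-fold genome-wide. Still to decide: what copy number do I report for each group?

Let's follow the DNA from fruit to sequencer. Date flesh is maternal tissue, so we read the mother palm's diploid genome whoever supplied the pollen. As the fruit ripens, dries and waits in storage, its cells die and their DNA fragments. Could that erase our region? Damage acts across the genome, and we still get 20-fold coverage in both groups. Losing 95% at one locus in just one group would take implausibly selective decay. Invertase can keep splitting sucrose in a wet homogenate, but that could only shift a sample's sugar rank.

Next we ask whether the high group is really one clone sampled repeatedly, since dates are propagated by offshoots. One lineage would have to supply most of the twenty, which is unlikely with Maghreb, Egyptian and Gulf varieties represented. Our SNPs will reveal duplicates, and relatedness would affect the association's strength without changing the depth arithmetic.

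So we take twice the local depth over the genome-wide depth, getting 0.1 and 1.9. We report zero copies, a homozygous deletion of that segment, as typical of the high-sucrose group, and two copies for the low-sucrose group. The residual 1-fold is probably mismapped reads or a couple of heterozygotes, which would stand out individually at about 10-fold.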